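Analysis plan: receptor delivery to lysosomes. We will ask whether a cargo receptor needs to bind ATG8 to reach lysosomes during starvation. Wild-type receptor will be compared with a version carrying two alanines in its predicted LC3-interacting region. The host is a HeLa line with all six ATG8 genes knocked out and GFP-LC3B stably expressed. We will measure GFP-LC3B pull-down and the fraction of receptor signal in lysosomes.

Use the double-alanine mutant and judge its binding with LC3B alone. That test misleads when other paralogs are available to bind the mutant. Overexpressed LMX1B with two core alanines, for instance, binds LC3B poorly in human cells while holding on to four other family members, which is the reason for adding a −1 through +8 deletion and a six-paralog panel in ordinary lines. Our host contains only LC3B, so one pull-down covers every ATG8 protein the receptor can meet.

For each independent replicate, we will divide recovered receptor by its input and by recovered GFP-LC3B, then express the mutant relative to wild type. Blots will carry 5% inputs, a GFP-only control and p62 as a positive control. We will also confirm that both receptors have similar abundance and localization before starvation.

Lysosomal fractions will be averaged within each replicate before the constructs are compared. If the mutant reproducibly binds much less LC3B, we will classify it as binding-deficient in this line and proceed to the delivery comparison with no further constructs.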